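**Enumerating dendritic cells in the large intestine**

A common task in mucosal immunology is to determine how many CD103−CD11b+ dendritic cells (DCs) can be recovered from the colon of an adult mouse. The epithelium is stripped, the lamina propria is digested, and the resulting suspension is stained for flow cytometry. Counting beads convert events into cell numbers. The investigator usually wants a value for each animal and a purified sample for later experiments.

The essential step is to examine CD14 and CD26 together. Approximately 30% of the conventional CD64−CD24+CD103−CD11b+ gate expresses CD14, and this portion contains two kinds of cell. One is a CD26+ DC that induces Th17 cells. The other is a CD26− macrophage lacking CD64, F4/80, CD88 and CX3CR1. Exclusion by CD64 alone retains the macrophage, whereas exclusion by CD14 alone sacrifices the DC.

1. Sample the same anatomical region throughout. Both CD14+ subsets are abundant distally, and the macrophages are also prominent proximally.
2. Give CD14 and CD26 their own channels, keeping CD14 out of the dump.
3. Select live, lineage-negative CD45+MHCII+ cells and remove those bearing Ly6C, CD64 or CD88.
4. Gate CD11c+CD24+ cells, followed by CD103−CD11b+ cells. This is the parent gate.
5. Plot CD14 against CD26. Place boundaries using staining controls and two internal references: CD103+ DCs are CD14−CD26+, and conventional macrophages are CD14+CD26−.
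6. Score CD14−CD26+ cells as conventional DCs, CD14+CD26+ cells as colon-specific DCs, and CD14+CD26− cells as atypical macrophages. Collect both DC populations, preferably separately.
7. Calculate recovered DCs = parent count × (conventional DC fraction + colon-specific DC fraction).

The fractions must be measured in each animal. Subtracting a flat 30% ignores variation between mice and removes genuine DCs from the total.

To verify a sort, check that the DCs have dendritic morphology, phagocytose weakly, and elicit IL-17 from naive OT-II cells supplied with peptide and TGFβ. The macrophages should be vacuolated and take up zymosan readily. FLT3L deficiency should at least halve the DCs while largely sparing the macrophages. IRF4 or CCR2 dependence cannot separate the CD14+ subsets, since both require both factors.

This scheme derives from one laboratory's work on adult mice at steady state. Its lineage assignments await precursor tracing, and it is untested in inflamed or human tissue.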